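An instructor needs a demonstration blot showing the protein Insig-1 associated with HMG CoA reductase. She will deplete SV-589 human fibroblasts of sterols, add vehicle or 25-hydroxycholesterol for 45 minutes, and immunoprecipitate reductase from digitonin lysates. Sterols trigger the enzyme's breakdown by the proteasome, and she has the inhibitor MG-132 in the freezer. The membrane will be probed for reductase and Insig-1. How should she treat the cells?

Question 1. What is the natural first choice?

Most people would add MG-132 to every dish, so that reductase survives the sterol treatment and more of it reaches the beads. The usual dose here is 10 µM, beginning one hour before sterol.

Question 2. When does that habit give a misleading picture?

It misleads when the partner sought is UBIAD1. In sterol-treated SV-589 cells, less of that protein accompanies reductase after MG-132, although the reductase itself is preserved. Someone seeking UBIAD1 should omit the drug, and someone hunting for new partners should include a sterol-treated sample without it.

Question 3. Does the instructor have any reason to depart from the habit?

She has none, because Insig-1 is the only partner she is measuring. In these same cells under sterol treatment, MG-132 increases the Insig-1 recovered with reductase. Withholding it would weaken both bands she wants to show, and she is drawing no conclusion about other proteins. She should pretreat all the dishes with MG-132 and run the blot as planned.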